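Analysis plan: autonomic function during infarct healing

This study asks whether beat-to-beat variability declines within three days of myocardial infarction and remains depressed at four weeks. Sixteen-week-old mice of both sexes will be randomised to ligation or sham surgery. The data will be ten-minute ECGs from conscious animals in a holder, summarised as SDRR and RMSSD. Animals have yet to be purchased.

Variability can fall detectably only if it starts high under the recording conditions. In restrained C57BL/6 mice it is already near post-infarction levels, which invites a false negative. We will therefore study B6129SF1/J hybrids, anticipating a three- to fourfold higher baseline and a decline of roughly 60–80%.

**Qualification.** Because support is limited and inconsistent across laboratories, surgery will proceed only if acclimatised hybrids show severalfold more variability than C57BL/6 in our holder. That difference must disappear ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg).

**Numbers.** We will use the pilot variance to power for a conservative 40% decline. As about half of infarcted hybrids may die, each required survivor will be budgeted as 2.5 males or two females.

**Comparison.** Log SDRR and log RMSSD will be compared with shams on days 3, 7, 14 and 28, with mouse as a random effect. Day 1 is excluded because surgery and buprenorphine distort it.

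**Interpretation.** Unchanged heart rate will not count as evidence of preserved autonomic tone.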